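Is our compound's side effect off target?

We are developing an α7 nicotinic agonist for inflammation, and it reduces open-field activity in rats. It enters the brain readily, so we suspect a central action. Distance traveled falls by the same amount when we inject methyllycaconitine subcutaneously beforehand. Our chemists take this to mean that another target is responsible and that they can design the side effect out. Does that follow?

It does not, because your agonist reaches the brain much better than your antagonist does. In mice, methyllycaconitine at 10 mg/kg may bind only a sixth or so of brain α7 receptors, which about a fifth more agonist would overcome. That figure is tentative and labs report conflicting outcomes, so check in your rats.

Give vehicle or candidate blockers to about four animals per dose, and collect forebrain at the time you would normally test. Include NS-6740, which can occupy almost all brain α7 in mice. Measure specific α7 radioligand binding with a brief, cold incubation. Occupancy in percent equals 100 × (1 − treated/vehicle).

Then rerun the open field with a nearly saturating blocker dose and the lowest agonist dose that dependably reduces activity. Confirm that the blocker inhibits your agonist's currents, avoids its other targets, blocks a known central α7 response and leaves movement normal when given alone.

Only then would persistent slowing point elsewhere. Since NS-6740 may spare signaling outside the channel, consider knockouts before redirecting the chemistry.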